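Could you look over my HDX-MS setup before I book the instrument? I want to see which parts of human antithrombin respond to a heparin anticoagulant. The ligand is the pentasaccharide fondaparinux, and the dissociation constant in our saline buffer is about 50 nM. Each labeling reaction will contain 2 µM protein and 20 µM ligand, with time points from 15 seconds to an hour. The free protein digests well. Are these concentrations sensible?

Yes, keep your tenfold ligand excess.

Excess heparin becomes a concern with long, unfractionated chains. Each can collect several proteins, making the whole protein look protected and costing you peptides. With those chains, you would start near five proteins per chain and titrate. Fondaparinux has only five sugars and binds a single antithrombin, so saturation is the right goal.

1. Calculate occupancy after dilution into deuterium, using fraction bound = free ligand / (Kd + free ligand). About 18 µM remains free, giving over 99% occupancy. Five proteins per ligand would cap occupancy at 20% and needlessly weaken your signal.
2. Equilibrate the complex, and prepare a ligand-free control with matching salt, pH and temperature.
3. Label both in replicate over your full time course.
4. Compare uptake peptide by peptide. Antithrombin changes conformation on binding, so some differences will lie outside the contact site.

Experience with heparin ratios differs between labs, so check coverage and isotope envelopes in your first deuterated samples before finishing the series.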